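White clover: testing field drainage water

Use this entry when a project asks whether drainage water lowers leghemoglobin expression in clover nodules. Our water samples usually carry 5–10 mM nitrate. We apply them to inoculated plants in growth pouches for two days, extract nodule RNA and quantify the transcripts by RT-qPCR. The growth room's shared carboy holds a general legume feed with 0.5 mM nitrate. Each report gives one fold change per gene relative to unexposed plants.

1. **Fill the pouches with nitrogen-free medium from inoculation, and never top up controls from the shared carboy.** Its nitrate allows nodules to form but may already lower leghemoglobin mRNA, making the drainage water seem milder than it is.
2. On day 26, apply the samples and leave the controls nitrate-free. Include KNO₃ at the sample's nitrate concentration and matching KCl, to help separate nitrate effects from salt effects.
3. Give another set 0.5 mM nitrate for the same two days. This dose can roughly halve the transcripts in Lotus, but clover needs its own check.
4. Harvest everything on day 28, because nodule age also alters expression.
5. Quantify each gene separately, since sensitivities can differ. Correct for efficiency and normalize to the geometric mean of two stable references.
6. Calculate f = 1 − (expression at 0.5 mM / expression at 0 mM) to see what that background would conceal. If f were 0.5, a sixfold repression would read as threefold.
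7. Report against the nitrate-free pouches, and confine conclusions to transcripts, since fixation was not measured.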